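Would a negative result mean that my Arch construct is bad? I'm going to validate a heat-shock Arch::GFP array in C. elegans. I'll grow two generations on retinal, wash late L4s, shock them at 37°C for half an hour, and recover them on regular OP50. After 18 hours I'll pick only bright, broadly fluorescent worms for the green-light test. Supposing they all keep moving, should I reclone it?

Best answer: Most people would blame loss of the array, but picking bright, broadly fluorescent animals takes care of that.

What catches my eye is that you are relying on a stored supplement to serve a protein that doesn't exist yet. Long feeding needn't create a lasting reserve. If the free molecule turns over quickly, what counts is how recently it was eaten when the protein finally arrives.

For you, the last retinal meal comes before the wash, and the Arch comes hours later. GFP glows whether or not Arch has its retinal, so a perfectly good construct would look expressed but dead, and you would reclone it for nothing.

Feeding only before induction gives essentially no paralysis. The likely reason is that spare retinal falls too low in about 6 hours, while Arch takes about 12 to become fully active. Recover the worms in the dark at 20°C on OP50 containing 500 µM retinal, and test between 12 and 24 hours, when around nine in ten should stop. For worms already on regular food, add retinal at 24 hours and give the existing Arch 3 hours to load before you judge the construct.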